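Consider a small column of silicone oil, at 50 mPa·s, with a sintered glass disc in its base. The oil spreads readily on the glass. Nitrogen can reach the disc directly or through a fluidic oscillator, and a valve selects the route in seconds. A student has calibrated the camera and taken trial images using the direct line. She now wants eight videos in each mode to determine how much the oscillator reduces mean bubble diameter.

She should film all eight steady videos first, starting from a clean, dry disc, and tune the oscillator only with the column isolated. Oscillation probably pulls viscous, wetting liquid into the pores, and later steady bubbles can be a quarter to nearly a half smaller. This lasts half an hour, possibly until the disc is dried, so alternating modes would understate the benefit. The reduction is 1 − O/S, where O is the oscillatory mean diameter and S the original steady mean. Evidence is limited, but she can check by filming steady flow afterward, keeping those videos separate.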